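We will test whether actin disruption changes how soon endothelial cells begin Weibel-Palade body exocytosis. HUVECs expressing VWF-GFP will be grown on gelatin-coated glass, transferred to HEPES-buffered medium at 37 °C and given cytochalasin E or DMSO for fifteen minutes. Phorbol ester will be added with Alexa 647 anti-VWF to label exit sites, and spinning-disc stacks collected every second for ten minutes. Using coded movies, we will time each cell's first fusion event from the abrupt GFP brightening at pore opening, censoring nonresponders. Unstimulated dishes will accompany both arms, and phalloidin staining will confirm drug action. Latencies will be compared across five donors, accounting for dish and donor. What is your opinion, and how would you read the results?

Let us separate the opening of a fusion pore from the expulsion of VWF, because actin can affect them differently. An actomyosin coat helps squeeze VWF out after fusion, so cytochalasin could delay external antibody labelling even if pores opened on time. That would give us a false delay despite convincing phalloidin staining. However, our clock stops at GFP brightening, which occurs when the acidic granule loses protons through the pore. This requires no expulsion, and the antibody only marks exit sites.

Could the drug hide the brightening itself? It would have to neutralise the granules beforehand, but their acidity depends on a proton pump, and fifteen minutes of actin disruption is unlikely to abolish it. Cell retraction could move granules through focus and mimic a flash, but stacks let us distinguish movement from brightening. One-second sampling is also ample for a phorbol response that develops over tens of seconds to minutes.

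We should also consider that the first event tends to come sooner in cells with more granules. Both arms come from the same donors, and the treatment is too short to change granule production much. Heavy release during pretreatment could deplete the pool, but that would probably show as continuing activity in the drug-treated unstimulated dishes. Finally, censoring keeps slow cells in the comparison, whereas discarding them could conceal a delay.

I would go ahead as planned, with reasonable confidence that it measures fusion onset. We would compare the cumulative fraction of cells that have responded over time, alongside the unstimulated dishes. Earlier onset with quiet unstimulated cells would suggest that actin restrains stimulated fusion, while later onset would suggest that it assists delivery or fusion. Unchanged onset with weaker antibody labelling would point towards a role after pore opening. These readings would apply to phorbol stimulation and might not extend to calcium-raising agonists.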